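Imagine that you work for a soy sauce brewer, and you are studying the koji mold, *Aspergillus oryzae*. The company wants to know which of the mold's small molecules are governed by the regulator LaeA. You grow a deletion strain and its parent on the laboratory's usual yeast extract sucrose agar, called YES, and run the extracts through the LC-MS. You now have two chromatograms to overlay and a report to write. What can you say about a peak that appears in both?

Each peak arises because a pathway was active in a particular strain eating particular food. Genes and nutrients both have a say, and sometimes the food makes a regulator unnecessary. So your shared peak tells you only that the compound can be made without LaeA on YES.

Take the related *Aspergillus niger*. Remove LaeA, and it carries on making asperrubrol, atromentin and JBIR86 on YES. Move to Czapek yeast autolysate agar, or CYA, and those compounds need LaeA. The plate with the most chemistry hides the defect! That is why CYA wins if you can afford just one medium for that species.

Does koji mold do likewise? You must find out, because we know neither the mechanism nor how widely it applies. Put both strains on both agars, keep time, temperature and extraction the same, and divide each mutant peak area by the parent's on that agar. A ratio near one on YES and near zero on CYA points to a bypass. Run your main experiment where the requirement shows, and state the medium beside every conclusion.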